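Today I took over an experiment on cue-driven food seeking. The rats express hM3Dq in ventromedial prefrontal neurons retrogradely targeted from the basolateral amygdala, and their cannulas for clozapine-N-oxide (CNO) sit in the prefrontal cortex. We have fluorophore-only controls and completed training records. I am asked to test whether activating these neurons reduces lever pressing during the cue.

I would question the direction of the effect if we were infusing onto amygdala terminals, where hM3Dq can suppress evoked transmission. Reports of that are limited and mixed, so such a design needs its own synaptic recordings. Our cannulas deliver CNO to the cell bodies, however, where the receptor is excitatory. I will go ahead with the standard activation design, confirming increased firing, giving both groups CNO and vehicle, and comparing lever pressing and locomotion. My conclusion will concern these neurons as a whole, including any collaterals.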